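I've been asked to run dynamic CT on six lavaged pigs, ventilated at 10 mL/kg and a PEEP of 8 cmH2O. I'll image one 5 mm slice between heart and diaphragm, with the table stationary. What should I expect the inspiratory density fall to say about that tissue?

My window stays put while its contents move, so any difference between arriving and departing material will be recorded as change. Growing minipigs pose a similar problem: the skull remodels, labelled brain sites end up under bone, and the label seems to have failed.

Here inspiration pushes lung caudally, so the newcomers come from nearer the hila. I'd have guessed they were better aerated, but in pigs density at this level can rise cranially by about 3 HU/mm. That would mask perhaps 5–15 HU, making my observed fall conservative.

Labs disagree, so I'll check. I'll acquire three adjacent slices during ventilation and regress inspiratory density on position for the cranial gradient g. Registering expiratory to inspiratory volumes will give the caudal displacement d. Then I'll estimate tissue change as observed change − g × d.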